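Read nascent-chain compaction against each construct's own labelling plateau

In stalled nascent chains, PEG-maleimide labelling levels off across cysteine positions outside the ribosomal exit tunnel, at a plateau that differs between constructs. An extended chain can plateau at roughly a quarter labelled, while a compact one reaches nearly half. At a position exposed in both, reading less labelling as more compaction then reverses the answer. A low plateau does not prove extension either, because some compact chains label just as weakly at an exposed position.

Shielding by structure outside the tunnel is an untested explanation, and unlabellable chains, such as aggregates, could instead be diluting the signal. Either way, judge compaction by where labelling drops along each chain.

The recommended approach is a positional scan, although it has not been formally compared with single-position readings. Place single cysteines 45, 40, 35, 30, 25 and 20 residues from the P-site, making six variants per construct. Label isolated ribosome complexes with 1 mM of 5 kDa PEG-maleimide for two hours on ice, then quench with 100 mM DTT for ten minutes. Measure the labelled fraction by gel shift, alongside known compact and extended references.

Moving inward, find where labelling falls sharply below that construct's own plateau and stays low. A drop further from the P-site indicates that more residues fit inside the tunnel, so the chain is more compact. If you need a cut-off, try half the plateau first, treating it as a convention.

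Before comparing raw labelling between constructs, check positions 45 and 40 in each, moving further out if labelling is still rising. Run them together in triplicate with a cysteine-free control. If any construct cannot arrest, truncate all mRNAs at the arrest site without a stop codon. If plateaus differ beyond replicate scatter, use the full scan. If they match well above background, compare raw values near the tunnel exit. If all are near background, troubleshoot the labelling. This check detects unequal plateaus without identifying their cause.

The effect is established for the E. coli arrest peptide SecM translated in cell extract. There, the reversal occurs at 35 residues and beyond, while raw values at 25 and 30 still rank compact against extended chains correctly. In other systems, check the plateaus and recalibrate these positions.

When plateaus match, read less labelling near the tunnel exit as more compaction. When they differ or are unknown, scan each construct and compare where its labelling drops.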